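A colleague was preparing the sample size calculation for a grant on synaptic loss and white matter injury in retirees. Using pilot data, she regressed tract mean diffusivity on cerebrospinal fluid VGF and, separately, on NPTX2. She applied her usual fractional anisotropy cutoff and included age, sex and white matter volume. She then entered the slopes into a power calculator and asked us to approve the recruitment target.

The target is premature, because those slopes may partly measure ventricular enlargement. A retiree with large ventricles may have both more dilute proteins and more fluid within voxels labeled as white matter. That pairs low protein with high diffusivity, and neither her cutoff nor her volume covariate rules it out. Recruiting more people would only estimate the same mixture more precisely.

She should return to the pilot's structural scans, regress total ventricular volume on intracranial volume, and standardize the residuals. She should then add that variable to each tract's model, for VGF and NPTX2 individually, without changing who is included. The application should show the slopes before and after, with confidence intervals and attenuation, calculated as 1 − after/before. She should also rerun the models without anyone cognitively impaired.

To detect an association independent of ventricle size, she must plan around the adjusted models and their uncertainty. If a slope halves, she needs roughly four times as many participants, other things being equal. Such shrinkage would not disprove her hypothesis, because adjustment can also remove true neurodegenerative signal.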